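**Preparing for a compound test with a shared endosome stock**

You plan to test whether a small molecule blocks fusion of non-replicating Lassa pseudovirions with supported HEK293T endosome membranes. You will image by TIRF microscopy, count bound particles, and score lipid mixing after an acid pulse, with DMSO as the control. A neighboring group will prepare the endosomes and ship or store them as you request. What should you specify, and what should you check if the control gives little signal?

**Specify 4 °C for storage and transport.** Endosomes frozen at −80 °C produce malformed membranes that dock particles normally but no longer support fusion. This can look like inhibition or an inactive particle stock. The underlying cause remains unidentified.

**If the control binds particles but does not fuse:**

1. Ask whether the endosomes were ever frozen. Do this before replacing the particles, for which −80 °C storage is correct.
2. Inspect the membrane, which should be smooth. Good docking does not clear it.
3. Replace frozen material with a new, refrigerated isolation, and repeat the DMSO control.
4. Check the isolation date. Stock at 4 °C is usable for two weeks, during which it loses around a quarter of its activity. Order again for later work.

**In every session:** Examine the membranes and calculate fused / docked particles for DMSO. Judge the compound against that value from the same day and preparation, so that aging is not scored as inhibition. Never apply a standard 25% correction.

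**If frozen stock is unavoidable:** Test the proposed method first, even if it includes a cryoprotectant, because protection cannot be assumed.

1. Split one isolation. Freeze a small part overnight and refrigerate the remainder.
2. Make three membranes from each part on the same day.
3. Compare appearance and fusion with a single particle batch, including a neutral-pH control.
4. If only the frozen part fuses poorly, reject the method. This detects damage without showing its mechanism.
5. If neither part fuses, troubleshoot the assay and repeat.
6. If both are smooth and fuse equally, well above the neutral-pH control, compare frozen with fresh endosomes again after your full intended storage time.

Until a method passes that last comparison, run the compound test on refrigerated endosomes no more than two weeks old.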